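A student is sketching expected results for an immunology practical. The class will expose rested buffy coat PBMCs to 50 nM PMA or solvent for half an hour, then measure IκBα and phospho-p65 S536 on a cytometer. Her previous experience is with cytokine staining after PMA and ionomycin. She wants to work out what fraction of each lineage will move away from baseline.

Each cell's fluorescence reflects its IκBα and phosphorylated p65 at fixation. PMA activates protein kinase C, which activates IκB kinase, causing IκBα degradation and p65 phosphorylation. This chain operates throughout T and B cell populations without the added calcium signal needed for full cytokine production. Borrowing the cytokine requirement therefore predicts too few responders.

She should draw essentially the whole of both lymphocyte peaks moving left for IκBα and right for phospho-p65, relative to solvent. The argument does not extend to monocytes, which show no robust shift at this dose and time.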